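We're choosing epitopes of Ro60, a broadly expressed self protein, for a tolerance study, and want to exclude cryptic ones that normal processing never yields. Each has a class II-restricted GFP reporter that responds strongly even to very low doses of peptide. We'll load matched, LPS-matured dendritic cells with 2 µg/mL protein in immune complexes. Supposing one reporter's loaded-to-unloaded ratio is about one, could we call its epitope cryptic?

An insensitive reporter is the first objection you'd hear, and the strong peptide responses largely answer it. But your denominator comes from a system that could provide the stimulus itself, and a control that is already switched on leaves little room for an increase. Medium containing platelet lysate does this to glioblastoma cells: it activates interferon signalling in untreated wells, probably shrinking responses to test compounds.

Here the source would be the dendritic cells, which make Ro60 and may present it. A ratio of one could mean that both wells are dark or that both are bright. In the second case, you might exclude an epitope that is on display all the time.

Look at the raw GFP percentages, including reporter alone. Add HLA-blocking antibody or isotype at 10 µg/mL to unloaded and loaded presenters, and repeat with the donor's monocytes, where added protein may still make a difference. A high, blockable baseline argues for keeping the epitope, though you'd need knockdown to attribute it to Ro60. Suspect poor processing only if baselines are low and the same complexes activate another reporter.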